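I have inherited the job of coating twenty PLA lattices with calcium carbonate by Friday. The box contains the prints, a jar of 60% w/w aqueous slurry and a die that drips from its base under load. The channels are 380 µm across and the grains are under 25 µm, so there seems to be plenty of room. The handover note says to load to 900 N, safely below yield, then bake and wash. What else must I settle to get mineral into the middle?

I need a plunger speed, because force alone won't ensure filling. My habitual 2 mm/min would reach 900 N yet leave the struts mostly bare. A 4 mm stroke would take two minutes, probably enough for the slurry to drain and stiffen outside those roomy channels. At 120 mm/min it takes two seconds. I'll therefore run at 100–200 mm/min without easing off until the target force, trying a spare first and lowering the trigger if it overshoots. The evidence is slim, so I'll also weigh and section finished lattices pressed at both speeds.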